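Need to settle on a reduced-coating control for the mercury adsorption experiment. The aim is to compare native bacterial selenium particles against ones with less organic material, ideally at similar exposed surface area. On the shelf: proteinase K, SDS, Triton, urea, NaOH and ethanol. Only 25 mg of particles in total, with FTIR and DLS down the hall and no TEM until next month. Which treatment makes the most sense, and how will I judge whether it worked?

I would use warm SDS, which removes protein and some lipid while leaving elemental selenium chemically intact. Expect a thinner coating, since some material binds very tightly. Triton sounds gentler, but it can aggregate these particles more while removing less, which would spoil your surface area match. Size effects vary between preparations and SDS can enlarge them too, so check in a pilot.

Reserve 10 mg for each arm and 5 mg for the pilot. Treat about 2 mg at 1 mg/mL in 1% SDS for an hour at 37 °C with gentle mixing. Avoid boiling at first, since it can encourage fusion and crystallization. Spin at about 12,000 g for 15 minutes at room temperature, then wash four or five times with water. Put the native particles through identical steps without SDS, and keep both stocks wet.

Judge coating loss and aggregation separately, on these points:

- FTIR on equal dried masses should show weaker amide bands near 1650 and 1540 cm⁻¹. I would aim for at least a halving, ideally measured in KBr pellets. Check the ester band near 1740 cm⁻¹ too, since much of the coating can be lipid.
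- Sharper bands near 2920 and 2850 cm⁻¹ with increased sulfate absorption near 1220 cm⁻¹ suggest residual SDS, which could alter mercury uptake. Add a brief 70% ethanol rinse and more water washes.
- DLS in your mercury-free adsorption medium should stay within roughly 20% of the native diameter, with a PDI below about 0.3, throughout the planned contact time. This is only a proxy for area, so save samples for TEM.
- The particles should stay red, since graying suggests crystallization.

If too much protein remains, digest with proteinase K at 100 µg/mL in 0.5% SDS, pH 8, for two hours at 37 °C, then repeat the SDS wash to remove the enzyme. If the particles aggregate, try 0.1% SDS and accept partial stripping. Urea generally removes less, while strong NaOH can attack the selenium.

Measure the recovered concentration before dosing mercury, and compare uptake per mass of selenium, because washing losses can look like lower capacity.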